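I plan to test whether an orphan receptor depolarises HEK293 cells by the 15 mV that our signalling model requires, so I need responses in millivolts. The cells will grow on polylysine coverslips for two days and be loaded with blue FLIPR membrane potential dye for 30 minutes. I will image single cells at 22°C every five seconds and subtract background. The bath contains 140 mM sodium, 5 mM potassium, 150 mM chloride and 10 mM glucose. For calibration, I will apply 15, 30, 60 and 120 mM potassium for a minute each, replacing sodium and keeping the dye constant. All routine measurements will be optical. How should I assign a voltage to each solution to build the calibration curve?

My first thought is the potassium Nernst equation. Assuming 140 mM inside, the normal bath at 22°C gives 58.6 × log(5/140), or about −85 mV. But HEK293 cells commonly rest nearer −20 to −50 mV, because their modest potassium conductance competes with chloride and cation leaks. Nothing in this preparation makes potassium dominant.

Could the error be just an offset that cancels when I measure a change? Going from 15 to 30 mM predicts 58.6 × log(30/15), or about 18 mV, but a leaky cell might move only a fraction of that. The slope would then be wrong too, and a small receptor response could masquerade as the required 15 mV. The Goldman equation would help only if I knew the relative permeabilities and internal concentrations, which I don't.

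I could try imposing potassium selectivity with valinomycin, but it can interact with anionic dyes, and I would still be assuming that it overwhelms the leaks. Gramicidin in the bath would not work with these solutions, since it passes both sodium and potassium, whose sum stays constant.

The optical side worries me less. Dye concentration is fixed, background is subtracted, and a minute should let this dye approach a plateau. None of that supplies a voltage, however. Since only the routine measurements need be optical, I can get the voltages electrically once.

I would therefore assign each solution, including the 5 mM baseline, its measured voltage from perforated-patch current clamp on about ten cells from sister coverslips, with the same dye, temperature and timing. Imaging simultaneously would give fractional fluorescence change against measured millivolts. My one precaution is to accept only stable seals of several gigaohms, because seal leak can depolarise these small cells.

I am fairly confident that the steps will be smaller than Nernst predicts, though I cannot say by how much in this particular culture.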